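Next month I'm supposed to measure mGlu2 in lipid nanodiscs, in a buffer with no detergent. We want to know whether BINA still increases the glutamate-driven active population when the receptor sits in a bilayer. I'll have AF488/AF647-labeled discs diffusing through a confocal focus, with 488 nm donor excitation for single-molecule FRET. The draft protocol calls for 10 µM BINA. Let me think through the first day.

With mGlu2 in detergent, adding BINA raises the 488 nm background, so AF488 gets 1 µM and 10 µM is kept for donors excited at 535 nm. That's practical know-how rather than measured data, and it doesn't cover detergent-free buffer, but I'll assume my bursts face the same competition. First I'll count protein-free buffer, solvent in buffer, and both BINA doses. I expect 10 µM to be brightest. Unless it proves clean, I'll take 1 µM as my working dose, checking that its blank is quiet and that it saturates the discs' response.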